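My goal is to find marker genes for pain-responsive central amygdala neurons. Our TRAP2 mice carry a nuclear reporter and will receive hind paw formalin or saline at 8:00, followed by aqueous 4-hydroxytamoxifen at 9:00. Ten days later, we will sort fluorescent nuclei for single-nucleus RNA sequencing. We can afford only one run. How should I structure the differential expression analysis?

Your marker list depends on which nuclei get labeled, so change the 4-hydroxytamoxifen time to 13:00 before committing that run. At one hour, CreER induced by handling and the needle can mark cells that will sort alongside the formalin responders. Saline samples cannot tell you which individual nuclei those are. Expect this background to linger at two hours and approach baseline by five, when formalin is still driving activity.

Because five hours is not a proven optimum, check it by histology first. Compare formalin and saline at both two and five hours with mice given only 4-hydroxytamoxifen. Take the interval that leaves saline near baseline and formalin well above it. If nuclei are scarce, pool more animals instead of dosing earlier.

For sequencing, collect labeled and unlabeled nuclei, identify the cell types enriched in the labeled fraction, and sum counts by cell type and fraction for each mouse or independent pool. Use those animals or pools as replicates. Your markers will describe neurons active as sensitization emerges, and may omit purely acute responders.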